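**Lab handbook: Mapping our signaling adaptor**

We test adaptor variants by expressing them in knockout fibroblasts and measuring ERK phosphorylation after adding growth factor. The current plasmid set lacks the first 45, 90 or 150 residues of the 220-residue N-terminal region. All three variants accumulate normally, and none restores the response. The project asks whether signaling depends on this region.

Such results arise either because a region is needed or because its leftover fragment disables an otherwise working protein. In the second case, deleting more can restore signaling.

1. Check the boundary against a predicted structure, because every existing cut appears to leave a fragment.
2. Delete through residues 210, 220 and 230, because the remainder must be tested alone and the boundary is approximate.
3. Quantify against wild-type and knockout controls, because recovery may be faint or absent.
4. If signaling reproducibly returns, call the region dispensable in this assay only, because other settings may need it.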